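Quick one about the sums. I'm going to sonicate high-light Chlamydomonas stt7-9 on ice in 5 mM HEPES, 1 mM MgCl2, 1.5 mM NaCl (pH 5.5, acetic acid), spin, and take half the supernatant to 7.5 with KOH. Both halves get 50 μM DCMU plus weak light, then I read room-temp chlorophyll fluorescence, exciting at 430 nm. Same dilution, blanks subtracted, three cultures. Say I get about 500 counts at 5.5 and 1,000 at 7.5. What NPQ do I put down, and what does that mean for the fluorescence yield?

The calculation needs two maximal fluorescence readings from equal amounts of chlorophyll, with pH 7.5 as the unquenched reference. DCMU at 50 μM is roughly a hundred times or more the concentration needed to inhibit photosystem II. Blocked centres reopen over seconds, so weak light delivering several excitations per second keeps them mostly closed. The stt7-9 background and the shared extract make state transitions an unlikely source of difference.

Acid could lower absorption at 430 nm and mimic quenching, but absorbed light would have to halve to explain these counts. Chlorophyll has no group that titrates appreciably between pH 5.5 and 7.5, and conversion of protein-bound pigment to pheophytin is slow in cold, mildly acidic conditions. Both halves also began at pH 5.5, and KOH would not restore lost magnesium, so damage during preparation is shared. Even a 5% absorption deficit would only move NPQ from 1.0 to 0.9.

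HEPES buffers poorly at 5.5, two units below its pKa, so cell contents could shift the acidic half upwards. Its pH is worth reading after sonication, although drift would change the pH attached to the result and leave the arithmetic intact. Reaching 7.5 takes roughly 2.5 mM KOH for the HEPES, plus a little for acetic acid and cell material. From a 1 M stock, that adds under 1% to the volume and only a few millimolar salt, which is unlikely to double fluorescence. Proton-dependent quenching relaxes over seconds to minutes, so the neutralised half can be read once steady.

The value to record is NPQ = (Fm − Fm′)/Fm′ = (1,000 − 500)/500 = 1.0, at pH 5.5 relative to 7.5. The fluorescence yield is halved, so 0.5 is the fraction of fluorescence lost. In a simple uniform-quenching model, the added dissipation rate equals all the previous decay rates combined. The counts give only this relative yield, not an absolute quantum yield.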